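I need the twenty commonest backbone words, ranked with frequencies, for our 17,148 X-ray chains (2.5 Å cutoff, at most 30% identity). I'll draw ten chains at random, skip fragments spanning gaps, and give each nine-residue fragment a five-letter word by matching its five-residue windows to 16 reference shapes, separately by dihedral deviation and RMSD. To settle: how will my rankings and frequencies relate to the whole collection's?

Your sample differs from the collection in which folds it happens to contain. Random selection removes systematic preference, but ten chains are only about 0.06% of the total. At roughly 200 to 250 residues each, they provide around 2,000 fragments, and these are far from independent. Neighbours share eight of nine residues, and one long helix yields the same word repeatedly. A couple of helical bundles or β-rich proteins could shift the whole distribution.

How much that matters depends on rank. The all-helix word is so common that it will probably come first anyway, although its frequency could easily be off by a quarter or more of its value. Words near twentieth place probably occur at very roughly half a percent, giving you about ten observations each. Counting noise alone is then around 30%, before clustering within chains, whereas adjacent ranks may differ by only a few percent of their frequencies. Many words just outside the true top twenty will overtake those inside it.

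Using the same chains for both assignment methods helps their comparison, but it does not cancel this error against the full collection. Both lists inherit the same accidental mix of folds, so they could agree well and both be unrepresentative. The methods also divide borderline helices and strands differently, so even the gap between them depends on that mix.

Expect to recover the leading helix word and probably the main strand word, with imprecise frequencies, while much of the remaining order and membership changes from draw to draw. Ten chains will not give you the collection's top twenty. Run all 17,148, since a few million windows against 16 shapes is a modest computation, and report each method separately. If you must subsample, take about 1,000 chains and bootstrap whole chains to see which ranks remain unresolved.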